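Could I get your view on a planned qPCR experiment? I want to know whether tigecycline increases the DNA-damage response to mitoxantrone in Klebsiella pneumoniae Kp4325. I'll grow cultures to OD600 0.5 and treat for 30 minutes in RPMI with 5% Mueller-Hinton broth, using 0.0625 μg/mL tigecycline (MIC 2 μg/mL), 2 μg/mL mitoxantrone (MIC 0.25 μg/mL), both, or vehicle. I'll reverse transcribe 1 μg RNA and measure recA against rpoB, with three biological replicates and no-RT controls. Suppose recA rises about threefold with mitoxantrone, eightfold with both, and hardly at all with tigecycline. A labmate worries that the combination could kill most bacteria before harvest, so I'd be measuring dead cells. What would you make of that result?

I'd read that as tigecycline increasing the recA response to mitoxantrone, by roughly 2.7-fold, provided your replicates agree.

Could killing explain it? Mitoxantrone is at eight times its MIC, so some cells may well lose the ability to form colonies within 30 minutes. But raising recA takes active transcription after LexA is cleaved, and bacterial mRNA generally turns over in minutes. Cells that have shut down can't mount that induction, and a cell that induces recA and later dies has still made the response you're asking about. You're also measuring against rpoB from equal RNA input, so simply having fewer cells won't raise the ratio. For death to fake this, rpoB would have to be lost nearly three times more than recA specifically in the combination, and I see little reason to expect that.

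Tigecycline is at only a thirty-second of its MIC and does almost nothing alone, so the eightfold rise isn't two separate inductions adding up. I'd run the experiment as planned.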